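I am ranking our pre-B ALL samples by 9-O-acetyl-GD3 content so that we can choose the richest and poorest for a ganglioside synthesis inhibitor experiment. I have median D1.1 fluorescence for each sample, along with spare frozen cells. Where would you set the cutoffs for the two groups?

Set your cutoffs from mass spectrometry or thin-layer immuno-overlay of lipids extracted without alkali. Fluorescence could misrank the samples because D1.1 also binds numerous pre-B ALL proteins, including one around 100 kDa, attributed to sialylated nucleolin, and another around 75 kDa. Their contribution to staining is unknown. That pattern rests largely on one line, so check your own lysates on a D1.1 Western blot, where protein-bound 9-O-acetyl sialic acid can withstand electrophoresis and transfer. Use fluorescence for selection only if it tracks the lipid measurements.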